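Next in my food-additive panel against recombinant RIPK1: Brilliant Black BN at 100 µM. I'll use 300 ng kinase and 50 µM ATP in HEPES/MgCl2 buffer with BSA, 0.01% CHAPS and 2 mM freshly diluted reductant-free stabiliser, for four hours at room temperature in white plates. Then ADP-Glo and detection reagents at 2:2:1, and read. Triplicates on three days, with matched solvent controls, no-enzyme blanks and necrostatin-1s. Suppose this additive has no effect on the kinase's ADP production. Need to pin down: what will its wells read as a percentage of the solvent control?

Let's follow the signal out of the well. Both sets of wells make the same ADP, so we might expect 100%. But only one contains a dark dye. Brilliant Black BN absorbs broadly around 570 nm, almost exactly where the detection luciferase emits, and nothing washes it away. With no reductant present, we should expect its azo chromophore to survive.

How much light do we lose? At 2:2:1, the dye ends up at 40 µM. Taking a rough extinction coefficient of 40,000–50,000 per molar per centimetre gives an absorbance approaching 2 per centimetre. An effective light path of 1–3 mm then transmits roughly 65–25%, and reflections in white wells lengthen that path. This loss does not cancel: solvent and necrostatin-1s wells lack the dye, while subtracting a no-enzyme blank cannot correct a proportional loss.

We could also worry about an antioxidant such as BHA inhibiting the detection enzymes. None is specified here, though, and any effect of the stabiliser should be shared with matched controls. Direct enzyme inhibition by the dye is possible, but absorption alone is enough to mislead us.

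We should expect well below 100%, roughly 30–60% of the solvent control depending on fill depth and plate geometry, reproducibly mimicking RIPK1 inhibition. To get the exact factor, we add dye to completed solvent reactions just before reading. We should also run ATP/ADP standards with and without dye through both detection steps. Corrected against those standards, an inactive additive should return to about 100%.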